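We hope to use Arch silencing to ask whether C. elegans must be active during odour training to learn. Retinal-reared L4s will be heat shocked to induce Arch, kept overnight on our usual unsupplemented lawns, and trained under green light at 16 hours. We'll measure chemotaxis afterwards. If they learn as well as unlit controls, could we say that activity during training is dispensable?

Your inhibitor has two parts, and you stop providing one before the other is built. When the first disappears during that interval, the treatment is largely a sham, and an unchanged outcome says little.

The overnight lawns separate retinal from Arch in just this way. Normal learning could simply mean that the worms remained active, so you might dismiss a real requirement.

Retinal given only before heat shock yields essentially no paralysis, probably because the free pool is inadequate after about 6 hours and Arch needs about 12 for full effect. Put 500 µM retinal in the overnight bacteria. If training requires plates without it, postpone both transfer and training until 24 hours, as loaded Arch works for at least a further day. Confirm that the light actually stops the worms before interpreting their learning.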